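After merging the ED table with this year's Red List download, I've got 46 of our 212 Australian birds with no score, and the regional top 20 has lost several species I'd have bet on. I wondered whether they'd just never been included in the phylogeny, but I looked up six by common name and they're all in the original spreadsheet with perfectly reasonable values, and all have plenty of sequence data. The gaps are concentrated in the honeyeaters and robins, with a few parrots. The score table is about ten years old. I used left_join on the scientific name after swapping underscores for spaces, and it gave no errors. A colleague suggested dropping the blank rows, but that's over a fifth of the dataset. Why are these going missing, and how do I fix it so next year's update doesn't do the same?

The scientific names have almost certainly changed since the scores were published. Australian honeyeaters, robins and parrots have been heavily revised, so the White-plumed Honeyeater, for example, went from Lichenostomus penicillatus to Ptilotula penicillata. left_join silently returns NA when names differ. Keep those rows, since dropping them would bias your ranking against whole groups.

Use anti_join to list the 46, then compare both scientific names for your six known birds. If they look identical, check for stray spaces with str_squish. Otherwise, sort the mismatches as follows:

- For genus moves and spelling changes, carry the score across. Red List synonyms and Avibase will resolve most, and AVONET includes a BirdLife to BirdTree crosswalk if your scores use that tree.
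- For splits, the parent's score will overstate each daughter's distinctness. Use it as a flagged provisional value, or add the daughters to the tree and recalculate.
- For lumps, prune to one tip and recalculate, because summing the old scores is not equivalent.

Save the decisions in a lookup file containing the ED name, current name, Red List taxon ID and type of change. Next year, join through that ID, which generally survives renaming, although splits and lumps will still need review. Make the script stop on missing scores or duplicate IDs, and check any provisional values in the top 20 before circulating it.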